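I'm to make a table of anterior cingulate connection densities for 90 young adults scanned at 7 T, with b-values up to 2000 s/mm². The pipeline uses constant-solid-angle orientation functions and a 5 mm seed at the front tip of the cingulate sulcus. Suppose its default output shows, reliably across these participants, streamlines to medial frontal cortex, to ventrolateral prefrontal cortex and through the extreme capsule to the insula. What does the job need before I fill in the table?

With this model, human cingulate tracking often loses its lateral routes, because anterior–posterior orientations dominate deep frontal white matter and stop streamlines from heading sideways. When that happens, the remedy is to divide each direction's amplitude in that region by its across-subject standard deviation and track again.

But that is for missing routes, and my default output already reaches both the insula and ventrolateral prefrontal cortex reliably. I have nothing to recover. I'll keep the uncorrected tracking, take the densities from the probabilistic runs and fill in the table.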